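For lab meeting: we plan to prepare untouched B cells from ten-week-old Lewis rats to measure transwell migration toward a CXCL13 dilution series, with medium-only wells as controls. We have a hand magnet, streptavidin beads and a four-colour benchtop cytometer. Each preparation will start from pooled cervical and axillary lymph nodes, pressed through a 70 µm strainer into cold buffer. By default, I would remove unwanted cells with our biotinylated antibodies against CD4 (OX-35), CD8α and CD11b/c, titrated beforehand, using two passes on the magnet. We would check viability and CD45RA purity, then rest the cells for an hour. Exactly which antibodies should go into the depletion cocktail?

Your starting suspension should be roughly two-thirds T cells and a quarter B cells, with a few percent NK and myeloid cells. Removing everything else enriches any missed population about fourfold, so the question is whether your three antibodies leave anything substantial behind.

CD4 and CD8α together cover nearly all rat lymph node T cells. Double-negative T cells are the obvious gap, but at around 1% of the input they would make up only about 4% of the product. NK cells and γδ T cells might suggest extra antibodies, but in the rat most of both express CD8α. CD11b/c covers granulocytes, macrophages and most dendritic cells, and OX-35 also binds the CD4 on rat monocytes and many macrophages. Red cells are scarce in cleanly dissected nodes, and most stroma stays on the strainer.

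Incomplete capture could matter more, given how numerous the T cells are. If each pass removes 90–95% of labelled cells, though, two passes leave 1% or less, adding at most a few percent to the product. Your titration and CD45RA check already address this, and a purity of around 90% or better is a reasonable expectation.

Those remaining cells are unlikely to imitate the response. The main non-B cells that follow CXCL13 are CXCR5-positive follicular helper T cells, which are uncommon in unimmunised young animals and are removed through CD4. Other contaminants should migrate similarly with and without chemokine, which your medium-only wells measure. Nor should the cocktail remove or stimulate many B cells, since conventional follicular B cells lack these markers, and the CD11b-positive B-1-like cells are rare in these nodes.

I see little risk that anything this cocktail misses will distort your dose response. Go ahead with exactly the three biotinylated antibodies you proposed, anti-CD4 (OX-35), anti-CD8α and anti-CD11b/c, at their titrated amounts and with two passes on the magnet.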